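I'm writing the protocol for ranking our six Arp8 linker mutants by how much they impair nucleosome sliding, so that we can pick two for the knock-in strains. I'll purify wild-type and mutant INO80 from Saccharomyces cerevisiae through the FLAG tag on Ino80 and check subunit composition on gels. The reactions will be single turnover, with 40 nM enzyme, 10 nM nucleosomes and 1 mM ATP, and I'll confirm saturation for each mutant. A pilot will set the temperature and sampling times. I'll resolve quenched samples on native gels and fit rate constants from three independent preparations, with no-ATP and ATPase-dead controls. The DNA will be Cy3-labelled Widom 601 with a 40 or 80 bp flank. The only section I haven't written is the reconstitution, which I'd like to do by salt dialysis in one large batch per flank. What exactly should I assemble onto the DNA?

Your ranking has to predict what these mutants will do in yeast, so the substrate matters wherever it could change their order. The convenient choice would be Xenopus or human octamer, which assembles well on 601 and gives clean gels. We should ask whether that convenience could cost you the right two mutants.

I'm not worried about differences in binding passing for differences in sliding, because you are confirming saturation for each mutant. Your gels should reveal loss of the Arp8 module, independent preparations cover a bad purification, and the ATPase-dead control covers a contaminating remodeler. But all of those test the enzyme, and would look fine on a misleading substrate.

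You could argue that the Arp8 module works mainly on flanking DNA, so the histone species should cancel out. That would hold if changing histones multiplied every rate by the same factor. However, the module couples flank sensing to movement of DNA around the octamer, and INO80 also contacts the histones directly. Yeast histones differ appreciably from vertebrate ones and form a less tightly wrapped nucleosome, so a different step could limit sliding. A linker defect that looks severe on a frog nucleosome might be mild on a yeast one, or be hidden behind another slow step. I can't say that the order would change, but the risk is credible, and you would probably discover it only after making the strains.

Histones purified from yeast cells would bring mixed modifications and variants, which recombinant protein avoids. H2A.Z would add a separate question, and canonical H2A is the more direct substrate for a general sliding defect. The real price of yeast histones is fussier assembly and poorer storage, which I expect to be manageable on 601.

So assemble recombinant, full-length, untagged Saccharomyces cerevisiae H2A, H2B, H3 and H4, refolded into octamer and purified by gel filtration. Use the same octamer lot for both flanks, with the 601 at one end of the DNA, and run your pilot on this material. Purify each reconstitution over a glycerol gradient to remove free DNA and hexasomes, since INO80 slides hexasomes too and they would muddy your fits. Then, because each batch must last through all the preparations, include wild-type enzyme in every session so that any deterioration of the substrate shows up before it affects the ranking.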